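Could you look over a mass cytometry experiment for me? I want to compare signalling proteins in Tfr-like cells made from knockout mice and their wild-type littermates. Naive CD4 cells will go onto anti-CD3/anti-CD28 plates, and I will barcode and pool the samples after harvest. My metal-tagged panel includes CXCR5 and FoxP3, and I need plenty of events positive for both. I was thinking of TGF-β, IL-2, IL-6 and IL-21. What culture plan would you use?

Combining Treg and Tfh supplements is the natural choice, but it works against the gate you want to fill. Supplemental IL-2 represses CXCR5, and with IL-6 and IL-21 hardly any FoxP3 survives to day 3.5. That happens in the well, whichever instrument reads the cells.

Drop those three cytokines. At seeding, give both genotypes just 5 ng/mL TGF-β plus anti-IFN-γ and anti-IL-4. The customary 10 µg/mL of each blocker is a starting point you may need to adjust. Don't postpone the TGF-β, because a day's delay forfeits nearly all the CXCR5.

Use 4×10⁴ cells in 200 µL in flat-bottom 96-well plates, coated with each stimulating antibody at 2 µg/mL. To collect enough events, pool more wells at that density.

Expect something near 40% double-positives from the wild type, and measure the knockout's yield without assuming it will match. Give each genotype a barcoded sample grown without TGF-β for setting gates. Double-positives are still emerging at earlier times, so book the harvest for day 3.5.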